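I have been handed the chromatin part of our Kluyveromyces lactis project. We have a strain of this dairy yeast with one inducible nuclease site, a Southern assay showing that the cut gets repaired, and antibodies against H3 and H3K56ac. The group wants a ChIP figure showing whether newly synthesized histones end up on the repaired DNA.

My first thought is to look for rising H3K56ac per H3. But that requires the mark to survive until I add formaldehyde. In Saccharomyces cerevisiae it apparently does not, because sirtuins remove it fast enough to keep the ratio about level. An active checkpoint does not rescue it, although damage signaling can downregulate Hst3. If our yeast behaves similarly, I could miss deposition completely. The essential thing is to inhibit removal.

First, I will run matched cultures with and without nicotinamide, present before chromatin starts to reassemble and until the final harvest. I will start at 25 mM. That dose is borrowed from S. cerevisiae, so I need a bulk H3K56ac immunoblot to see whether it works here.

Second, I will measure cutting and repair in both flasks, saving an uncut sample and harvesting frequently as the product band emerges. Even an inhibited culture should give only a passing rise, so waiting until everything has healed would be a mistake.

Third, I will divide each chromatin sample between the two antibodies and amplify a site roughly 0.6 kb from the cut, plus an uncut region. Transcription near either site could add baseline acetylation.

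Fourth, I will calculate R = (H3K56ac IP/input)/(H3 IP/input), relative to its value before induction. Each locus gets its own plot so that I can spot a global drug effect.

Fifth, I will follow Rad53 phosphorylation in case treatment changes the checkpoint.

I would be persuaded by a pulse at the treated break with no counterpart in the untreated flask or the control region. If everything stays level, I will check the antibody on an rtt109 deletion, and total H3 will still tell me whether nucleosomes returned. My expectation rests on thin evidence from another species, so I must establish the size and timing of any peak myself.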